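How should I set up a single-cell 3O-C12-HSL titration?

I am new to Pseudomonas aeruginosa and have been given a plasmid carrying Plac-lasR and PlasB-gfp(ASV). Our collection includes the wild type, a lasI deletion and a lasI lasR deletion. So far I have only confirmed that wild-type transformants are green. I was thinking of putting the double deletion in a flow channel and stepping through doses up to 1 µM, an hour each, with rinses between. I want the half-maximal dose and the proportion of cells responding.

Your choice of host matters most. Start with the lasI deletion, which keeps chromosomal lasR. A Plac-lasR cassette can provide no detectable receptor activity in this organism, probably because the promoter is too weak even without LacI. Green wild-type cells make their own LasR, so they cannot reveal that failure.

1. Test the receptor. Give both reporter-carrying mutants solvent or 1 µM signal for about six hours. If only the single deletion responds, treat LasR as coming from the chromosome. Should you need the double deletion, express lasR from a promoter validated in your host and retest.

2. Measure GFP loss. Put induced cells in buffer lacking nutrients and signal, and fit F(t) = A·exp(−kt) + background. The half-life is ln(2)/k and may be around six hours despite the tag. At growth rate µ and constant production, the half-time to steady state is ln(2)/(k + µ).

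3. Give each dose its own uninduced exponential cells. Fluorescence can take hours to build and over half a day to clear, so hourly steps would carry each response into the next.

4. Image for at least six hours, and choose the endpoint by looking at both weak and strong doses. Weak doses turn cells on later, so an early reading understates sensitivity.

5. Find your range. Some setups saturate at tens of nanomolar, while others are still climbing at 1 µM. Run solvent plus log-spaced doses from about 1 nM to at least 10 µM. Establish that the curve levels off, then fill in around its midpoint.

6. Report intensity alongside the proportion ON, which tops out sooner. Track growth at every dose too, since slower division leaves more GFP per cell.

The receptor and timing evidence is narrow, and other labs' results are mixed. Lac promoters do work in some Pseudomonas constructs, and faster growth should shorten the delays, so use the first two steps to learn what holds for your strain.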